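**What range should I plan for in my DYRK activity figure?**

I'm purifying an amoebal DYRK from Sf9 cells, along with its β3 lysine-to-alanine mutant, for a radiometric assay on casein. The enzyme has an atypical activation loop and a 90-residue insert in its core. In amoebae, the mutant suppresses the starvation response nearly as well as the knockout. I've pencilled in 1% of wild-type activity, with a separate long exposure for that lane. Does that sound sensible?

**Best answer:** Allow for anything from background to half of wild type or higher. Your 1% suits an ordinary kinase, but a DYRK this unusual may tolerate the substitution. That possibility rests on sparse evidence, so treat the value as unknown. Start with every lane on the same unsaturated exposure and linear axis, and run enough repeats to detect a twofold change.

The starvation phenotype cannot narrow the range. Strong suppression is compatible with plenty of activity, and dead mutants sometimes suppress nothing.

Most importantly, clone alternatives now so that you aren't left without an inactive control. Change the activation-loop tyrosine to phenylalanine, mutate the catalytic aspartate and substitute the atypical loop residues, trying the consensus residues too. Run them side by side at matched enzyme amounts, within the linear part of a casein time course, with a mock Sf9 purification. Percentage activity is 100 × (mutant − mock) / (wild type − mock). Use whichever stable mutant sits near background, and recheck on a native substrate when you have one.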